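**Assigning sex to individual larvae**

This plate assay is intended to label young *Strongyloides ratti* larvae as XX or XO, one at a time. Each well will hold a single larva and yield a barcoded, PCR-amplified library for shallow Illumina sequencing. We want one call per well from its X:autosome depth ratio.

1. Include independently confirmed females of matching stage. XX infective larvae read around 0.7 in these libraries, so a cutoff of 0.75 could call females male.
2. Measure the controls' mean ratio, b. The 0.7 is drawn from a solitary dataset and experience varies among labs, so we need our own value.
3. Set the expected values from b. If it is near 1, retain 1 for females and 0.5 for males. If it is lower, assume for now that males share the bias, and try calling wells near b female and wells near b/2 male.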